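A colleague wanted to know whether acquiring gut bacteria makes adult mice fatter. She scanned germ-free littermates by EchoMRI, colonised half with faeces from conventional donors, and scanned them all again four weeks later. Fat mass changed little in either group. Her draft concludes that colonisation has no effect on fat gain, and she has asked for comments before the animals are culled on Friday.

The conclusion does not follow yet, because colonisation shrinks the caecum. EchoMRI appears to count a variable share of the bulky germ-free caecal contents as fat. Her colonised mice could have gained real fat while losing spurious fat, so using each animal as its own baseline gives no protection.

Subtracting caecal weight from body weight would leave those readings untouched. Scanning carcasses without the caecum brings its own artefact, which can push readings up in conventional mice.

Friday's cull should supply a new primary outcome, dissected fat mass. She should weigh each mouse, then remove and weigh its full caecum. Someone who knows neither the group nor the caecal size should then dissect and weigh the interscapular brown, inguinal white and visceral white fat, following fixed boundaries. She can compare each depot in grams, with body mass minus caecal mass as a covariate.

This gives an index of final adiposity. Until then, the draft should say that the scans cannot establish whether fat gain was similar.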